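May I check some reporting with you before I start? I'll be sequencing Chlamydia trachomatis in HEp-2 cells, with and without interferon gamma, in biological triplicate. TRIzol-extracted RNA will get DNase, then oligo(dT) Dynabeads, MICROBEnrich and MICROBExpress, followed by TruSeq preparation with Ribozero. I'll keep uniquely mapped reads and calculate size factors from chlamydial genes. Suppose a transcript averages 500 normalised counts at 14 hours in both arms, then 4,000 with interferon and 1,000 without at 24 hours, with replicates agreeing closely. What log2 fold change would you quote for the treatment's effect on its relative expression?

The obvious reading is 4,000 over 1,000, a fourfold increase at 24 hours, which is a log2 fold change of +2. The time course agrees. The transcript rises eightfold with interferon and twofold without, so the difference between those changes is 3 minus 1 on the log2 scale.

What might undo that is the long run of depletion steps. Each could lose some bacterial RNA, and some transcripts will fare worse than others, perhaps because an A-rich stretch sticks to oligo(dT) or a sequence partly matches a capture probe. But you're comparing the same transcript between samples that have had the same processing. If only half of it survives in each arm, that half cancels in the ratio. Such losses would matter much more if you were ranking different genes within one sample.

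To create your result, recovery of this particular transcript, relative to other chlamydial transcripts, would have to be four times better in the treated samples, consistently across three biological replicates. Treated cultures will probably contain less bacterial RNA, but that mainly changes read depth, which your size factors handle. Erratic losses would show up as scatter, and your replicates agree closely. The matching counts at 14 hours also argue against a general processing difference between the arms. I can't see the depletion producing a difference of this size.

Because the size factors come from chlamydial genes, the number describes expression relative to the rest of the bacterial transcriptome, which is what you asked for. I'd quote a log2 fold change of +2 for interferon gamma versus untreated at 24 hours, meaning fourfold higher relative expression, with the confidence interval and adjusted P value from your fitted model.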